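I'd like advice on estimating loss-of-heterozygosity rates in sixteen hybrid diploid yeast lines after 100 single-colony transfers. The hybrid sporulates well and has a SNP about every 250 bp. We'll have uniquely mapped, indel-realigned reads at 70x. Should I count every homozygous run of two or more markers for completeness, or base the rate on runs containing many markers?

Your first option gives a rare event tens of thousands of chances to be recorded by mistake. When nearly every true answer is "nothing here", a slight error rate can supply much of the total. Wildlife surveyors overestimate occupancy this way, as old droppings judged fresh and calls from beyond the boundary populate empty plots. They anchor their estimates on unmistakable records.

Your empty plots are stretches that remain heterozygous, and a few misaligned reads can affect neighbouring SNPs together. Counting everything risks an inflated rate.

Take the second option. Runs below ten SNPs, particularly pairs and triplets, can be false even with your pipeline, probably because the diploid is misgenotyped. Require ten before merging runs, unless a tract is independently confirmed. Sequence all four spores of one tetrad from each of several lines, and move the cutoff to the lowest SNP count from which all tested tracts segregate 4:0. Describe the rate as conservative, since you'll often miss real conversions under about 2 kb.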